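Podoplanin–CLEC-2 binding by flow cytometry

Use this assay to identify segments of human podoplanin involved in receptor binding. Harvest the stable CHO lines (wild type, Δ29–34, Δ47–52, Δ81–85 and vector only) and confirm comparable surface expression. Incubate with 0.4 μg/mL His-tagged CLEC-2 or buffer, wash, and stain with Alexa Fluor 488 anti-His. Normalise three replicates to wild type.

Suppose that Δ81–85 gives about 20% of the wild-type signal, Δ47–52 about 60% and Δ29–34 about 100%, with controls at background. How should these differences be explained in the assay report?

The signal depends on podoplanin reaching the surface, carrying the right sugars, and holding CLEC-2 through the washes. Poor delivery would have to cut surface protein about fivefold to explain Δ81–85, which your expression check excludes, provided its antibody binds outside the deletions.

Glycosylation matters to the wording. CLEC-2 recognises acidic residues together with a nearby sialylated O-glycan, which CHO cells can supply. Deleting 47–52 or 81–85 removes both an acidic motif and a threonine acceptor, Thr52 or Thr85. This still implicates those segments, but doesn't separate peptide from sugar. Wholesale misfolding is unlikely in this extended, mucin-like region, and the unaffected Δ29–34 shows that shortening alone is tolerated.

Finally, weakly bound CLEC-2 leaves during washing and staining. That can magnify differences, but is unlikely to reverse their order, so the percentages describe retained receptor and shouldn't be read as affinities or additive shares.

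Report that residues 81–85 (PLAG4) make the largest contribution to CLEC-2 binding, residues 47–52 (PLAG3) make a smaller one, and residues 29–34 (PLAG1) are dispensable under these conditions. The residual binding of each affected mutant is most simply explained by the remaining site, which a double deletion could confirm.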